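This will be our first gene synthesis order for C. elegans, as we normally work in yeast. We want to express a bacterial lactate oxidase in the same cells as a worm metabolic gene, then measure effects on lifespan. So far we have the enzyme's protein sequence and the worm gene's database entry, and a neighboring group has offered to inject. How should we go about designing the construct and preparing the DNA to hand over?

I'd order a worm-optimized coding sequence and build a plasmid containing the worm gene's promoter, lactate oxidase, an SL2::mCherry cassette and the unc-54 3' UTR. SL2 gives you a separate red protein marking the expressing cells.

- Use the C. elegans Codon Adapter, add three short synthetic introns to improve expression, and check for cryptic splice sites and unintended targeting signals.
- Take the upstream region to the next gene, typically 2 to 3 kb. Check WormBase first, because an operon's promoter may lie several genes away.
- Compare the red pattern with published expression, since native introns can hold enhancers that synthetic ones don't replace. If cells are missing, try coinjecting all the gene's introns as short, purified PCR products, 2 to 6 ng/µl each, with a linear copy of your cassette so they can join the same array. This may not work for every gene, so recheck those cells. If it fails or an exact match matters, insert SL2 and the oxidase after the native stop codon by CRISPR.
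- Order a catalytically dead control too. The enzyme produces hydrogen peroxide, which itself affects lifespan, so consider a catalase coexpression control.
- Sequence the whole plasmid and hand over about 20 µl at 100 ng/µl or more, cleanly column purified in water or Tris.

Ask for injection at about 10 ng/µl, with a marker and carrier DNA to 100 ng/µl total. If transformants die, drop to 1 to 2 ng/µl or use inducible expression. Keep three independent lines and confirm enzyme activity in lysates. Injected DNA forms mosaic, multicopy arrays that usually silence in the germline, so use outcrossed single-copy insertions, with any required introns built in, for the definitive lifespans.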